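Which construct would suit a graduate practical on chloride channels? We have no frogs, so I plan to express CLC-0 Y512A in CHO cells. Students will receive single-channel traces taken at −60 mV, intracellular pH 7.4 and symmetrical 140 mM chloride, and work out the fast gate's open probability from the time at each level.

Pick C212S if you can. In oocytes at those settings, Y512A keeps shutting both pores, sometimes so briefly that students would score it as fast gating and get too low an answer. Slow gating is the likeliest explanation for the brief events, though not the only candidate. Watch for the same behavior in CHO cells, and check that fast closures last around 10 ms. For either mutant, give the class this adequate starting rule: throw out zero-current intervals above 50 ms, add half the one-pore time to the two-pore time, and divide by all the time left.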